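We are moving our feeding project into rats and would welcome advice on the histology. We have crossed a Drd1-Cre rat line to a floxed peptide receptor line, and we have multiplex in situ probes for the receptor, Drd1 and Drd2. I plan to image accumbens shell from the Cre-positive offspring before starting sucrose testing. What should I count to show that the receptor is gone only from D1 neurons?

Count receptor-positive cells in both populations, and add Cre-negative littermates so that you know what an untouched D2 population looks like. In mice, GENSAT Drd1-Cre can remove a floxed gene's message from the majority of shell D2 neurons. That evidence is narrow and may not apply to your rats, but in either species a brief spell of Cre expression can delete a gene for life.

Include germline-null rat tissue if you can get it. Lenient scoring can label around a fifth of null cells, even with a probe designed against the deletion. Confirm where your probe ends, and amplify cDNA across the missing exons to see whether truncated RNA survives.

Run the genotypes together, establish dot and intensity criteria from the littermates and nulls, and have a blinded observer count. For D1 and D2 separately, retention equals (conditional fraction − null fraction) / (littermate fraction − null fraction).

Your claim holds if D1 retention approaches zero while D2 retention stays around one. If both drop, validate an adult-onset D1 deletion before attributing sucrose intake to D1 neurons.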